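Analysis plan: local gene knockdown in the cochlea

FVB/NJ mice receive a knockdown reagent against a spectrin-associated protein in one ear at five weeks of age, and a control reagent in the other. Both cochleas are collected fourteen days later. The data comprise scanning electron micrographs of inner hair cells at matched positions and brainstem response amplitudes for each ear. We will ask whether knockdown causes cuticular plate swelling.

The normal inner hair cell surface can change during adulthood in FVB/NJ mice, with larger plates and small knobs appearing by about four months. This inflates damage estimates when older specimens are judged against young ones. Our two ears come from the same animal at seven weeks, when normal plates still look regular. Age cannot explain a difference between them, so we will use an ordinary paired analysis without extra age groups or sections to exclude aging.

Scoring criteria will be fixed from control ears. An observer unaware of treatment will then record apical area, knob presence, and bundle condition at a constant viewing angle. For every ear, the swollen fraction will equal the number of swollen plates divided by the number examined.

The primary result will be the mean within-mouse difference in that fraction, knockdown minus control, with its 95 percent confidence interval. A clear excess will be interpreted as an effect of the knockdown reagent. Bundle abnormalities will be analyzed separately, and each fraction will be plotted against amplitude loss at the frequency served by the imaged region.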